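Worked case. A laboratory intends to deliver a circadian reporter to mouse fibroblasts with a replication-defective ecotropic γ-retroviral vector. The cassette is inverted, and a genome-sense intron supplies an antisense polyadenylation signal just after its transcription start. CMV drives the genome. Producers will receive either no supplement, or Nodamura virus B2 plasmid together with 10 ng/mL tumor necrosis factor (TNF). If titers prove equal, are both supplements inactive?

Two additions are being judged by their sum, and one targets an obstacle that has already been removed. An addition that is no longer needed is not necessarily inert. Its remaining effects can be harmful and can cancel a partner's benefit.

The obstacle here is double-stranded RNA, which the intron forestalls by stopping antisense transcription early. B2, a suppressor of the response to that RNA, can lower the titer of such a vector, possibly by binding regions of the genome needed for packaging. TNF, by contrast, can help when the genome is CMV-driven. Equal titers might conceal a gain and a loss, and the laboratory would abandon a useful supplement while believing a harmful one safe.

The conclusion does not follow. The baseline for this vector should exclude B2, and each supplement should be tested alone against it, in at least three paired preparations with DNA equalised by empty plasmid. On the limited evidence available, TNF should raise titer and B2 reduce it. A baseline well below a million transducing units per mL calls for a search for competing splice sites around the packaging signal.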